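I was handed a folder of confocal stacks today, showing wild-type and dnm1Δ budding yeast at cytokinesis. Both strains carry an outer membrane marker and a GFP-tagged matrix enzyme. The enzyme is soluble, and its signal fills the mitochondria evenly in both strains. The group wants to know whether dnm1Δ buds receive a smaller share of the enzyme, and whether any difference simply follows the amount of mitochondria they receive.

My first thought is to normalize to inherited mitochondrial volume. Is there any reason that would fail? It does fail when dnm1Δ is used to ask whether fission helps mothers retain matrix aggregates. The mutant's nets concentrate those particles, so volume stops predicting cargo and a retention defect can be hidden. That question needs a tubular strain such as dnm1Δ fzo1Δ.

Here, though, the enzyme is dissolved and evenly distributed in both strains. A net holds its share by volume, just as a tubule does, and there are no particles to gather. The two strains I have will answer the question.

I will segment mitochondria from the membrane marker, subtract background, and sum GFP separately in mother and bud. For each pair, I will calculate the bud's fraction of total GFP and its fraction of total mitochondrial volume. Comparing the GFP fractions between strains tells me whether mutant buds get less. Then I will divide the GFP fraction by the volume fraction and summarize by independent culture. A ratio near one means the enzyme follows the organelle.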